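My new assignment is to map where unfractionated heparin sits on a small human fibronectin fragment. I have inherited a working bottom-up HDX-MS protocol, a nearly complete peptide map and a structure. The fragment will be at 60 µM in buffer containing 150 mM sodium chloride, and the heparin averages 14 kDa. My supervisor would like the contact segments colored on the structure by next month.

My instinct is to drive everything into complex, but that could leave me coloring the whole structure. A chain this long holds multiple fragments and may clump them. Matching it mole for mole can already cause global protection and missing peptides.

So I will begin with a fivefold excess of fragment. That works out to 60 × 14 / 5000, or 0.168 mg/mL heparin. Beside it go a 2:1 tube at 0.42 mg/mL and a tube with none. Each gets deuterium for 10 and 30 seconds, as a partial footprint may be visible only briefly.

The case for 5:1 is slim, and other labs' outcomes are inconsistent. My salt also weakens binding, so I will look for a gel filtration shift in this buffer and raise heparin stepwise if uptake stays unchanged. If protection is everywhere, I will cut back.

I will replicate the lowest dose giving a localized signal and sound coverage, examining split envelopes before averaging. Protected basic patches get colored as candidates until mutants confirm them.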